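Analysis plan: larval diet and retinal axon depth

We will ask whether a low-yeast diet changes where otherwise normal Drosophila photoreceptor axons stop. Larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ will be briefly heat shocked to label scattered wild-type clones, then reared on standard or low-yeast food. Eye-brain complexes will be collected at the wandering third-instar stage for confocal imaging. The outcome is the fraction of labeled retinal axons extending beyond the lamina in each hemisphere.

We expect Bolwig's nerve, the larval optic nerve, to be GFP-positive despite Tub-Gal80. Because it runs beyond the lamina, counting every green projection would add one false deep axon per hemisphere. That error weighs most where clones are fewest, so a diet that merely reduced clone number could appear to alter targeting.

1. We will first image unshocked larvae of the complete genotype on each diet. A clone-free specimen should show one green bundle passing through the optic stalk into the lobe, with no labeled retinal growth cones in the lamina or medulla. This expectation rests on limited qualitative evidence and its mechanism is untested, so these larvae will confirm it for our stocks. GFP-negative animals would show only autofluorescence.

2. Stacks will cover the whole disc, stalk and lobe. Before counting, the scorer will locate and exclude the nerve, which arrives from near the mouth hooks, crosses the eye-antennal disc without cell bodies there, and ends in the larval optic neuropil. Its absence will prompt checks of dissection damage, imaging depth, driver and reporter.

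3. Clones will be kept sparse, and an axon will qualify only if it can be followed to a green cell body in the disc. The outcome will be qualifying axons beyond the lamina divided by all qualifying axons.

4. Nuclear Senseless will identify R8, which normally projects deep, and Ro-tau-lacZ will identify R2-R5. Since the lacZ marker also labels the nerve, double labeling will not substitute for tracing.

5. Both diets will be scored identically. Standard food will supply the baseline, because a few R2-R5 axons near the nerve normally enter the medulla.

Specimens without labeled disc cells must yield zero qualifying axons. We will suspect missing Gal80 if the whole photoreceptor field is green, but will reject no specimen because of the nerve alone.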